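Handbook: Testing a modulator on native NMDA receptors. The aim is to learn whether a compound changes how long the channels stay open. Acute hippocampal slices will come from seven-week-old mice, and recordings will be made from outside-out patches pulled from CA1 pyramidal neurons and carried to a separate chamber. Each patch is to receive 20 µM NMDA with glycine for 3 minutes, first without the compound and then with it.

Bathing intact neurons in young adult slices with this much NMDA can depolarize some for good, and calls for an immediate APV application. Here the drug reaches only excised membrane, whose voltage the amplifier sets. No neuron has to recover.

1. Hold the patch at a fixed potential, so that openings are comparable between runs.
2. Apply the agonists and record channel activity for the open-time analysis.
3. Rinse with ordinary external solution until openings stop. Leave out APV, since any residue would suppress the next response.
4. Reapply the agonists with the compound and compare open times.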